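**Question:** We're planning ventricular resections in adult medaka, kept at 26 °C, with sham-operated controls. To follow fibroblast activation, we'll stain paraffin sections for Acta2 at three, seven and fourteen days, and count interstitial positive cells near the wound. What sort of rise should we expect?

**Best answer:** You're defining a population by one marker carried over from mammals. In unfamiliar material, markers can appear on cells that aren't what the name promises. Reprogrammed rat fat cells, for instance, can display the oligodendrocyte marker O4 without becoming oligodendrocytes.

I can't predict the medaka curve, but I suspect that a rise could overstate activation, and zebrafish give reason to doubt a flat line too. After resection, their fibroblasts induce postnb and fn1a/b without detectably inducing acta2, while the extra Acta2+ cells under broad metalloproteinase inhibition lack a col1a2 fibroblast reporter.

So Acta2 counts don't measure fibroblast activation there, and need testing in your fish. Co-label for col1a2 or tcf21 plus an endothelial marker, exclude vessels, and find what fraction of Acta2+ cells are fibroblasts. Measure periostin and fibronectin transcripts within fibroblasts separately. Until then, don't call the cells even "myofibroblast-like".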